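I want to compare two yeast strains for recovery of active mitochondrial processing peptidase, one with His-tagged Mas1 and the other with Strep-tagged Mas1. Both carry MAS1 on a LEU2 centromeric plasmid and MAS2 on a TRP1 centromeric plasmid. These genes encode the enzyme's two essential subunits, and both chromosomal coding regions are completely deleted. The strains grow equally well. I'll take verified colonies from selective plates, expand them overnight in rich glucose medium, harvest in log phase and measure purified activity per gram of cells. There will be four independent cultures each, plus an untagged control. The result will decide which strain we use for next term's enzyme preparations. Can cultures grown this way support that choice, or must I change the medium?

For rich medium to serve, the cells must keep both plasmids without nutritional selection, the medium must not distort the comparison, and the harvest must represent what you will grow next term.

Plasmid retention looks the weakest, since rich medium supplies leucine and tryptophan and centromeric plasmids are occasionally lost at division. But the markers are not the only things holding these plasmids in place. Each carries the cell's sole source of an essential subunit, so a cell that loses either can divide only briefly on inherited enzyme before its lineage stops. With loss rates of a few percent per division, such cells should remain a small fraction instead of accumulating overnight. Nor can recombination readily restore a chromosomal gene and free the cell from its plasmid, as there is no mutant coding sequence left to repair, and a rare integrant would scarcely spread in one night. The growing population therefore retains both genes, and its only Mas1 is the version you supplied.

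Copy number could still vary, particularly if one tag impaired the enzyme and favoured cells with extra copies. Equal growth does not exclude this, because the enzyme may be present in excess. However, dropout medium would not prevent it either, and any effect on yield belongs to the strain you would actually be using. Your four independent cultures will show how reproducible that yield is.

Glucose represses mitochondrial development, so another carbon source might give more enzyme per gram. Yet the peptidase is needed during fermentation too, and both strains will be harvested in the same medium and phase. Your result will rank them under those conditions, which are perfectly usable for routine preparations.

That leaves purification. Biotin from rich medium can compete with a Strep tag, but nearly all of it leaves with the supernatant. Any remaining interference from the cells' own biotinylated proteins, like any difference between resins or elution conditions, is a real part of the recovery you want to compare. The untagged control addresses activity recovered independently of the tag.

These cultures can support your choice, and you do not need to change the medium. Go ahead as planned, and use the same growth and harvest conditions next term.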